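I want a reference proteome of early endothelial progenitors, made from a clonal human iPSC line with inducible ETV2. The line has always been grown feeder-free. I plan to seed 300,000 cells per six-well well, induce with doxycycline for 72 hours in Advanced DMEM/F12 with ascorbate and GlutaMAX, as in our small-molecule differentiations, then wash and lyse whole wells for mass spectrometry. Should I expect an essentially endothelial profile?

The usual fear with stem cell proteomes is protein from mouse feeders, but you have none. What catches my eye is that you are transferring a feeding recipe between two methods because they make similar cells. Reaching the same destination doesn't mean that they need the same support, and components that suit one route may leave many cells unconverted on the other. A bulk measurement then blends those cells into the result.

With ETV2 as the only driver, your medium gives roughly 30% CD31+CD144+ cells, and I wouldn't count on that at such a low density. It comes with insulin already added, and insulin reduces purity. That is only a partial explanation, as insulin-containing mTeSR reaches around 80%, and the idea that rich media preserve unconverted cells hasn't been proved. So expect a mixed proteome, with endothelial proteins diluted and other cells' proteins wrongly entered in your reference.

For a nearly pure sample, induce a dense monolayer in plain DMEM/F12 with no insulin. Seed about 2 million cells per well in mTeSR plus 10 µM Y-27632, and check the following day that little bare surface remains. Wash off that medium and feed plain DMEM/F12 containing 1 µg/mL doxycycline, changing it every 24 hours. The population will shrink, so calculate your protein needs accordingly. At 72 hours, stain a sister well, which should be over 95% double-positive, before committing the lysates to the instrument.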